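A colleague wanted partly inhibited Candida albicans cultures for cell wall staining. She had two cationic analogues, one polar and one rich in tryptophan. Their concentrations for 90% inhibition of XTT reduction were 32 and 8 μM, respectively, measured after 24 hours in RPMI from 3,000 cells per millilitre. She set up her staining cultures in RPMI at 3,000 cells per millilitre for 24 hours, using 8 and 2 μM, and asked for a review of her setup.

Her doses are reasonable, and she should go ahead. Trouble with such analogues arises when potency comes from a short killing assay in low-salt buffer and is carried into growth medium with one shared multiplier. A salt-sensitive peptide may then need far more, while a salt-tolerant one may inhibit a dilute culture at its buffer killing concentration.

Here, both values were measured in the medium she is using, at the same inoculum and for the same time. Each already includes the effects of salt, cell number and exposure. Adjusting again for tryptophan content would count the same effect twice.

The usual rule therefore applies, which is to start at one quarter to one half of each 90% inhibitory concentration. That gives 8 to 16 μM for the polar peptide and 2 to 4 μM for the other. She has chosen the lower end of both ranges.

Before staining, she should confirm on a parallel dilution plate that growth is substantial but below control levels and that most membranes are intact. If inhibition is too slight, she can move up within those ranges.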